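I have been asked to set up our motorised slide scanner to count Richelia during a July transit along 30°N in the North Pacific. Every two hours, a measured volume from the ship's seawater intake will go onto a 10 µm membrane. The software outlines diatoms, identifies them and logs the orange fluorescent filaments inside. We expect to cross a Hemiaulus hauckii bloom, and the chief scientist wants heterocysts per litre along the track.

A quick scan could report zero where nearly every host is occupied. Richelia in these blooms can glow only red, like the chloroplasts, and the membrane hides it. I will let the scanner count hosts, but I need stops for gentle tows. I will count live H. hauckii cells on glass, crush them lightly and, with optics passing red emission, score trichomes with a terminal heterocyst, whatever their colour. Heterocysts per scored host times scanned hosts per litre gives the answer, assuming the tows represent the intake water.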